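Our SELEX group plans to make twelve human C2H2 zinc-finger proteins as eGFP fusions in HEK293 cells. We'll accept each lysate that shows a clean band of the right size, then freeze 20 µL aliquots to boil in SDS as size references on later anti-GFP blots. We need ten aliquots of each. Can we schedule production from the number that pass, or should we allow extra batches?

**Best answer:** You are accepting material on evidence of its presence, which overestimates the usable supply whenever the real job asks for something more. In SELEX it does: a zinc-finger protein must also pick out DNA sequences. Only about one lysate in six delivers a motif, against roughly half of wheat germ preparations, and a clean band doesn't tell you which.

Your aliquots face no such further demand. They will be denatured and run on a blot, so your acceptance test is the very job they have to do. Stay with HEK293, freeze 200 µL of each passing lysate as ten aliquots, and schedule directly from the pass count.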